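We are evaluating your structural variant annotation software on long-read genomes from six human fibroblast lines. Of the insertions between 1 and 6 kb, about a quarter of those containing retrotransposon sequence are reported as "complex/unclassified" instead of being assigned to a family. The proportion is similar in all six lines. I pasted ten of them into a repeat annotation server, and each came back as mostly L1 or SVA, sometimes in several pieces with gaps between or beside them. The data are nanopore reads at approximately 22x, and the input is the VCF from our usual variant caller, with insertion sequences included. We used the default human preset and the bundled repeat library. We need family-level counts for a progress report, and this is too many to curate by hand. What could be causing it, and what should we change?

The likeliest cause is that ordinary L1 and SVA insertions are matching the library in pieces, so no single match covers enough to earn a family label. L1s often have 5′ inversions, SVAs have a variable VNTR that aligns poorly, and both can carry poly(A) tails and transduced sequence. That fits the gaps you saw and the consistency across lines.

Your ten examples should tell you. Opposite-strand L1 pieces indicate inversions, gaps within SVAs suggest the VNTR, and extra sequence followed by poly(A) suggests a transduction. Scattered gaps and unusually low identity point instead to nanopore errors, especially if your caller reports a single read's sequence. In that case, polish each insertion from its supporting reads with Racon and reannotate. If clean, continuous matches remain unclassified, try a current Dfam human library.

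For the report, export the unclassified sequences and run RepeatMasker with -species human -s. Sum the non-overlapping matches per family on both strands, excluding poly(A) tails and counting internal VNTR as SVA. As a starting rule, assign a family when it covers at least half the insertion and accounts for 80% of the interspersed repeat sequence. Treat the Alu-like part of an SVA as SVA.

Check about 30 for a poly(A) tail and target-site duplication, since duplications containing old repeats can pass this rule. Report the rescued calls separately, leaving true mixtures as complex.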